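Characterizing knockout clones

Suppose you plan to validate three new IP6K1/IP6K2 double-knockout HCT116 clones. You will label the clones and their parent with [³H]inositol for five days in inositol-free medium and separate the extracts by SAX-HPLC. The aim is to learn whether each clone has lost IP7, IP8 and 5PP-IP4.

Demanding an empty 5PP-IP4 position would reject good clones. Double deletion strongly reduces that peak but leaves a remnant, probably an IP5 isomer. A neighboring minor IP5 peak rises, so locate both with radiolabeled 5PP-IP4 and I(2,3,4,5,6)P5 standards and integrate them separately. Normalize to lipid counts, then subtract each clone's 5PP-IP4-position signal from the parent's. Call only this difference IP6K-dependent, and report the remnant as unidentified. Accept a clone's profile, remnant included, when IP7 and IP8 are undetectable and IP6 and the major IP5 are unchanged.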